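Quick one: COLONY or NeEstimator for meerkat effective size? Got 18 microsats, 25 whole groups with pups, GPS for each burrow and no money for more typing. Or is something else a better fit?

Use COLONY. It makes use of the family structure in whole groups, and 18 microsatellites should be enough.

1. Enter one year's pups as offspring, keeping littermates, with adults as candidate parents. Use the GPS data to include neighbouring males as possible fathers.
2. Choose full likelihood, both sexes polygamous and three medium runs with different seeds.
3. Report the result as effective breeders (Nb) for that cohort. With dominant pairs doing most of the breeding, expect tens.

NeEstimator's LD method on the same pups, with a 0.02 allele frequency cutoff, makes a free cross-check. If you have lifetime breeding records, a demographic estimate is better for generational Ne. Should your 25 groups sit within a larger population, treat any of these numbers as local.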